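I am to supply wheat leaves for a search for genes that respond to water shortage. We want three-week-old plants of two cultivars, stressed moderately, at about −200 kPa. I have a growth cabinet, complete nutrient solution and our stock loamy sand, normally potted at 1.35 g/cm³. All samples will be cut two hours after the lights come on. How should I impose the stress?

Daily rhythms in expression are the usual worry, but the fixed cutting time covers those. What bothers me is that the easy method, watering less, would reach the plant through a material that has its own response to the treatment. Whenever that happens, the organism experiences several changes together, and the experimenter credits them all to the intended one.

My material is soil, which gets stronger as it dries. Roots that meet resistance hold back the shoot, probably by signalling. My list of water-shortage genes could therefore be padded with genes responding to hard ground, and a difference between the cultivars might be largely mechanical.

Light packing won't save me. This sort of loamy sand can go from about 0.3 to 1 MPa in penetrometer resistance by −200 kPa, and 0.75 MPa shortens wheat leaves and reduces tillering with water freely available. I don't know how much of the expression response would follow, so I need plants that are impeded without being dried.

I'll dry the pots by weight, after calibrating water content against matric potential and against resistance to a 2 mm, 30° cone. Alongside, I'll grow both cultivars in sand columns standing in nutrient solution, with the water table 30 cm down. About 17 kg on a 14 cm disc gives roughly 0.75 MPa, against 0.2 MPa under foam dummies. I'll compare each treatment with its own control, and flag genes that respond in both systems as possible impedance responses.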